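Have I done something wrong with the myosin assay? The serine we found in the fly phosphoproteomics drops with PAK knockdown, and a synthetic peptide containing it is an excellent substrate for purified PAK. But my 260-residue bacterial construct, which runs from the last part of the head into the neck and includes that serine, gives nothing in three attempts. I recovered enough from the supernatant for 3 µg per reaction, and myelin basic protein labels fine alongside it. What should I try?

Your assay looks fine, and I suspect the construct. It starts partway through the motor domain, which is unlikely to fold as a fragment, and includes neck helix that normally needs light chains. Such pieces can misfold or form soluble aggregates that stay in the supernatant but bury the serine.

Try one or two nested fragments of roughly 120 residues around the serine, cutting in predicted loops, even within the head. A shorter piece can label well when its parent is blank. It may also expose a normally buried site, so confirm a positive in folded myosin.

Meanwhile, check your current prep by gel filtration, or spin at 100,000 g for 30 minutes. Protein in the void or pellet would support aggregation. Also mix the fragment with myelin basic protein in one reaction, since loss of that labeling would reveal an inhibitor in the prep, which buffer exchange may remove.

To test folded protein with a serine in the neck, express the neck alone with its light chains or calmodulin, as appropriate for your myosin. For one in the head, make the whole head and neck with light chains in insect cells. A quicker route is to immunoprecipitate tagged myosin from S2 cells, treat with phosphatase, wash well and add PAK with phosphatase inhibitors. Include the alanine mutant in each case.

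If properly folded myosin still won't label, the site may be exposed only in one state, so try adding actin, or calcium if it binds calmodulin. PAK could also act through another kinase in cells, since the peptide shows only that it likes the local sequence.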